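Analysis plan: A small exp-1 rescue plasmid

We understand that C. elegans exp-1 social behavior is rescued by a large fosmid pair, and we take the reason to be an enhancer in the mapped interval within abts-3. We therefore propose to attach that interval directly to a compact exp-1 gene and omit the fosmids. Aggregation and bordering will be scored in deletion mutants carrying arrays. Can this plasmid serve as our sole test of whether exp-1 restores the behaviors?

**Rationale.** The plasmid cannot be the sole test, because its design depends on an unproven explanation. The 70 kb pair rescues, and neither member does so effectively alone. Distant regulation is one possibility, but the larger context might prevent silencing, and the pair also contains more fosmid DNA and additional genes. Even a necessary enhancer could lie outside the interval, since mapping cannot detect elements that are identical between strains.

**Step 1. Establish the reference.** We will inject WRM0620bF02 and WRM066cE09, each at 10 ng/µL, with 4.5 ng/µL Pelt-2::GFP. We expect consistent rescue of both behaviors and will obtain it before changing any component.

**Step 2. Make comparable mixtures.** We will test the pair, a single fosmid holding untagged exp-1 and the interval, and the proposed plasmid. Each mixture will supply equal molar amounts of exp-1 and the same marker concentration, with filler to equalize total DNA. Equal masses alone would give the small plasmid many more gene copies.

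**Step 3. Score independent lines.** At least three lines per mixture will be assayed blind for aggregation and bordering, beside wild type and nontransgenic siblings. The line will be the unit of replication.

**Step 4. Interpret the contrasts.** Rescue by the plasmid or single fosmid will show that the full span is unnecessary under those conditions, without itself demonstrating an enhancer. Rescue by the pair alone will show that its extra sequence matters, whether as regulatory DNA, context or other genes. If no mixture rescues, we will treat the comparison as inconclusive and assess exp-1 through independent alleles and complementation.

**Step 5. Verify the gene before shortening.** If only the pair works, we will disrupt every exp-1 copy in it and require loss of rescue. We will then trim one end at a time.

**Decision.** We will adopt the plasmid if it restores both behaviors as consistently as the reference. Otherwise, we will continue with the fosmid pair.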